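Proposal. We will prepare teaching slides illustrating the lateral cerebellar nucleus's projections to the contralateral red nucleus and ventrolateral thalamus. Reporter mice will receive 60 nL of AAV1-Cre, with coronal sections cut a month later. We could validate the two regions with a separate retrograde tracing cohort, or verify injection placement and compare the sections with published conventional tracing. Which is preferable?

Review. These slides attribute distant labelling to an injection, and a tracer that strays can mark another structure's connections. With this vector, parabrachial neurons can be infected even from a well-confined spot, probably through flow along the superior cerebellar peduncle. Labelling in reuniens or the amygdala therefore wouldn't establish cerebellar input.

For that to create a false pathway, however, the viral labelling has to be the evidence that the pathway exists. Both of your regions are textbook cerebellar targets, established independently by conventional tracers and physiology. Some parabrachial infection would leave both captions true, and a retrograde cohort would spend animals confirming settled anatomy.

Take the second option. Check placement, match the two regions to the published maps, and mount the slides.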